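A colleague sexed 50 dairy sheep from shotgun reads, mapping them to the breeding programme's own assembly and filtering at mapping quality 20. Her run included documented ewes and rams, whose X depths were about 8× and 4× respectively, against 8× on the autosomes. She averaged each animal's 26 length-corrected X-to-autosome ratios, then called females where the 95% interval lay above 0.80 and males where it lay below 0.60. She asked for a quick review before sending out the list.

Her calls can go out as they are.

The thing to consider with sheep is whether the reference and filtering pull X coverage below its theoretical level. That happens on Oar_v4.0, possibly because the assembly is incomplete. Ewes there have a ratio of about three quarters and miss the 0.80 requirement, so the cutoffs have to be reset from the observed clusters.

Her documented animals show that this pipeline has no such shortfall. The ewes give 8/8, or 1.0, and the rams give 4/8, or 0.5. They went through the same mapping and filter as the unknowns, so a systematic loss of X reads would have affected them too. With the sexes sitting where copy number predicts, the conventional thresholds are adequate, and limits devised for another assembly have no place here.

She should keep calculating each interval as the mean ratio ± 1.96 × SD/√26, reporting XX when it is wholly above 0.80 and XY when it is wholly below 0.60. Any animal meeting neither condition is listed as undetermined, as usual. The report should name the assembly and filter.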